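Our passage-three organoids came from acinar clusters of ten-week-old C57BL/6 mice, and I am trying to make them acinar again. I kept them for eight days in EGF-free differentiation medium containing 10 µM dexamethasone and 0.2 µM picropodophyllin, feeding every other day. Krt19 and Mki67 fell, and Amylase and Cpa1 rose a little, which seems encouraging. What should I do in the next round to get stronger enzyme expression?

Take both drugs away on day 4. They get redifferentiation started, but leaving them in curbs the later surge in Amylase and Cpa1. Your lower Krt19 and Mki67 would appear with or without withdrawal, so they do not establish maturity.

Keep your present doses for the feeds on days 0 and 2. On days 4 and 6, aspirate fully and refill with medium containing neither dexamethasone nor picropodophyllin. Harvest on day 8 beside wells on your old schedule and wells given neither drug, and use the two enzyme transcripts to measure the gain in your own mice.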